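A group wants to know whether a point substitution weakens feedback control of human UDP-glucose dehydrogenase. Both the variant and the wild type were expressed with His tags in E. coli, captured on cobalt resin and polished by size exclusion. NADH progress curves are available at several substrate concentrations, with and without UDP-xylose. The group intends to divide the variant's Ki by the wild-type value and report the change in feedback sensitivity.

Each curve is produced by the protein together with whatever it carried out of the host. This enzyme carries UDP-4-keto-xylose, a UDP-xylose mimic that stabilizes the inactive hexamer, causes a lag and survives ordinary purification.

Competitive inhibition gives

apparent Km = Km(1 + [I]/Ki).

Extracting Ki therefore requires a truly uninhibited curve at [I] = 0. The carried ligand inflates that baseline Km, and a variant may retain a different amount, so the error need not cancel in the ratio. Maximal turnover barely changes and gives no warning.

It follows that both proteins must be emptied. On the cobalt column, wash to baseline with phosphate (50 mM Na/K, pH 7.8) containing, successively, 300 mM NaCl with 5 mM imidazole, 1 M NaCl, and 10% glycerol. **Then apply 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak has passed.** Omit glycerol here, since it complexes borate and lowers the pH. Elute with phosphate containing 300 mM imidazole, and dialyze.

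The test for emptiness follows from additive absorbances. Let P and N be the molar concentrations of subunits and nucleotide. For imidazole-free protein at about 7 mg/mL and a 1 cm path,

original A280 = 50,600P + nucleotide A280.

Boiling for one minute, cooling and centrifuging removes the protein and leaves the nucleotide dissolved. Hence

N = supernatant A262/9,820,

P = (original A280 − supernatant A280)/50,600.

Extend the wash until N/P approaches zero for each protein.

Empty wild-type enzyme should also show no lag at 340 nm with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. Preincubating for five minutes with 1 µM UDP-xylose should restore it.

The first equation now applies. Take steady-state rates after any lag and before 10% substrate depletion. For each protein, globally fit at least three UDP-glucose saturation curves to

v = Vmax[S]^h/((apparent Km)^h + [S]^h),

letting h vary between curves. Expect a wild-type Ki around 0.4 µM, and calculate the ratio from these new fits.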